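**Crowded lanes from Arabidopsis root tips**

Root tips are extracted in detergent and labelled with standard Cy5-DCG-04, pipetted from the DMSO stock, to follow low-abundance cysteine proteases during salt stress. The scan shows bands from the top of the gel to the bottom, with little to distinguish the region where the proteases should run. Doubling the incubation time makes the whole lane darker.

The probe went in straight from DMSO, so it still carried its ethyl ester. That form can label many unrelated proteins, burying rare proteases, and extra time may add background.

Convert it to the free acid by giving it one hour in 10 mM NaOH with 10% DMSO. Use it promptly at 1 µM for an hour in reducing buffer at pH 5.5. Plant proteases may differ in preference and evidence is limited, so compare treated and untreated probe, each with and without E-64 pretreatment. Trust only bands that E-64 removes.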